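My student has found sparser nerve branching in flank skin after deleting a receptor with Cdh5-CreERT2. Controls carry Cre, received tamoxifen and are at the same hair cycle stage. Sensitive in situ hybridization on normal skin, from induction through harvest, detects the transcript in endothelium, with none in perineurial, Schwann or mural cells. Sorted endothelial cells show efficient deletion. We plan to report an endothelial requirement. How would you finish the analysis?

Go ahead with that interpretation. Nerve phenotypes from this line become ambiguous when the gene is also expressed in other cells it recombines, particularly the VE-cadherin-positive perineurium. Your hybridization shows that those cells have no receptor transcript to lose, so a second driver is unnecessary here.

Have your student score branching blind to genotype, treat each mouse as one replicate, and report the effect size with its uncertainty. Present the expression images and deletion efficiency alongside the counts, and describe the receptor as required in endothelium for normal innervation.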